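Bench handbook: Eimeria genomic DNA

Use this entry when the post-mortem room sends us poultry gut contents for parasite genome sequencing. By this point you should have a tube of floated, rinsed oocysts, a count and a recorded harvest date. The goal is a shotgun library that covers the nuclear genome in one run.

1. Hold off extracting, because fresh preparations can give almost no parasite reads.
2. Agitate in 2% potassium dichromate at about 21°C for five weeks, without freezing. Coverage can rise well over tenfold, probably because contaminating DNA degrades.
3. Carry on past sporulation, since most of the gain comes later and organellar reads remain few.
4. Track parasite nuclear copies per nanogram weekly by qPCR, as the ideal duration is poorly known.
5. Once readings flatten, rinse off the dichromate and bead-beat to release the DNA for extraction.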